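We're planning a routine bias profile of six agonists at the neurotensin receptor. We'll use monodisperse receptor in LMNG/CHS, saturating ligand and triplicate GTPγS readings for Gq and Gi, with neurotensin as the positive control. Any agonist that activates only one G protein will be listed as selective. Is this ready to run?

Your list depends on what a simplified stand-in fails to do, and molecules lifted from their native surface often engage partners less well. Antibodies, for instance, can seem far weaker at promoting engulfment of protein-coated beads than of live malaria parasites, possibly because the real coat presents that protein better.

Your micelle is the bead here, and a feeble response in it could earn an agonist a false label. I can't say that this happens with your receptor. But mGlu5 in the same detergent can drop one G protein under a single ligand condition while its other responses survive, so a good neurotensin control won't exclude it.

Add a lipid arm first. Put some of the same preparation into bicelles, starting with 12% DMPC:CHAPSO at 2.8:1, and repeat the panel, including ligand-free wells. Mark any loss that reverses as environment-dependent, and confirm the rest in cells before listing them as selective.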